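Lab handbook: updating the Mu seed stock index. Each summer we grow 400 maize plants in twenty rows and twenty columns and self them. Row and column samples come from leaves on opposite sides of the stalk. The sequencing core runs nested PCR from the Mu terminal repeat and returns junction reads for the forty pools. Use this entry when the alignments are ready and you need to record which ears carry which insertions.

1. Combine both ends of each site, keeping those with only one. A real junction can amplify too poorly to appear at all.
2. Scale pools to equal totals and set a low cutoff from unrelated pools' background. Other insertions are no yardstick, since yields differ hundreds of fold.
3. Index sites detected in exactly one row and one column. An insertion's recovery repeats between pools, whereas somatic events should miss the opposite leaf.
4. Genotype some progeny, including faint and one-sided entries, because detection on both axes only implies heritability.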